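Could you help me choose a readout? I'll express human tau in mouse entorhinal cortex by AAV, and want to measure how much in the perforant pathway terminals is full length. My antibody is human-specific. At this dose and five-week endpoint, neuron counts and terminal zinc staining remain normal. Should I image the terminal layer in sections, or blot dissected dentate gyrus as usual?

Mouse tau in the lysate is the obvious concern, but your antibody ignores it.

Assigning a signal to one compartment does assume that the treatment leaves its boundaries whole, since damaged cells leak. With toxic tau doses, degenerating terminals probably release vector, and granule neurons may then make tau themselves, even though reporter-only controls look clean. A blot would pool that with axonal tau.

But this requires degeneration, and your neurons and terminals are intact at the exact dose and time planned. Under those conditions tau stays within the pathway. Use the blot, which separates full-length protein from fragments by size. Load equal protein, and express the full-length band as a fraction of total human tau signal.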